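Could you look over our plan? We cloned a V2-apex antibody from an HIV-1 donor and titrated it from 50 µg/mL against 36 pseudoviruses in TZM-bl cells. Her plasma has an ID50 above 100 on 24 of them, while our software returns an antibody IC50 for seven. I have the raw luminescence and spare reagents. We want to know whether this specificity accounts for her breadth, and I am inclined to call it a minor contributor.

Plot the curves before demoting it. An antibody can share the plasma's target yet level off at 35% inhibition, which your software scores as resistance at any dose.

Refit percent inhibition against concentration c as y = T/[1 + (m/c)^h], with midpoint m, slope h and a free plateau T. If the curves approach complete inhibition, keep IC50. If several flatten near or below 50%, rescore all 36 viruses at 20% absolute inhibition: IC20 = m × [20/(T − 20)]^(1/h). Sensitivity requires T above 20 and reproducible, dose-dependent inhibition reaching 20% by 50 µg/mL.

This cutoff rests on little evidence, so titrate controls identically. An irrelevant antibody should give no IC20s, and weak neutralizers should stay narrow. Raise the threshold if noise crosses it, but never adjust it to fit the plasma.

Next, check overlap with the 24 plasma-sensitive viruses and calculate Spearman's correlation between IC20 and ID50, tying resistant viruses as least potent. Good overlap and a strongly negative coefficient support a shared specificity. Confirm that antibody-resistant epitope mutants also lose plasma sensitivity. Even then, this clone cannot itself supply an ID50 where it plateaus below 50%.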